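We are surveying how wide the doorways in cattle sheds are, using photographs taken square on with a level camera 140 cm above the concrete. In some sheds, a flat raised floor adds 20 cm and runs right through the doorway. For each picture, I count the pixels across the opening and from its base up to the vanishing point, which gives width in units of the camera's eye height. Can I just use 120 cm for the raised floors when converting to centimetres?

Subtracting the floor rise becomes doubtful when the data are people's impressions of a pictured doorway. Viewers can feel that their eye level is above or below the vanishing point, and that level can move up with the floor, so it needs measuring for each viewer and scene.

Your widths come from pixel counts, which depend only on projection geometry. Nobody's perceived eye level enters the calculation. Multiply your pixel ratio by 120 cm for the raised floors and by 140 cm for bare concrete, just as you planned.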